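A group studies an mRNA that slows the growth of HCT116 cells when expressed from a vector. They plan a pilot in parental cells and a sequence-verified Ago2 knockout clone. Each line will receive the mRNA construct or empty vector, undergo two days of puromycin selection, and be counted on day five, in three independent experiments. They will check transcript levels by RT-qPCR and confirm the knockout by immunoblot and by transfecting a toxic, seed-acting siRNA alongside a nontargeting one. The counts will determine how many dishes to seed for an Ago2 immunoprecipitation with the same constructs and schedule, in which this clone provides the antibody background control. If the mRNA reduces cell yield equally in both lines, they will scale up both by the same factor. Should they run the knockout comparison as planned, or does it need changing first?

These counts have a modest job, which is to predict how many cells each dish will supply for the immunoprecipitation. The pilot uses the same lines, constructs and schedule as that experiment, so I need to worry only about things that would make the prediction wrong or the clone unsuitable as a background control.

The knockout still has Ago1, Ago3 and Ago4, which can also repress targets through seed pairing. Equal growth inhibition in both lines would therefore leave open whether the mRNA acts through small RNAs. That would be serious if the group meant to rule out a mechanism, but they intend only to seed more dishes. If yield halves in both lines, doubling both is correct whatever the cause. Removing the other Argonautes would also make the clone a poorer control, since any cross-reaction with them is part of the antibody background they need to see.

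A single clone may grow, take up vector or tolerate puromycin differently from its parent. Those quirks will recur in the immunoprecipitation, so I want them included in the counts. Empty vector gives each line its own baseline, RT-qPCR will reveal a large difference in expression, and three experiments should show the variation well enough for choosing a number of dishes.

Could the toxic siRNA mislead them about the knockout? It might retain some toxicity through the remaining Argonautes, even with Ago2 entirely gone. But they are not relying on it alone. The sequence establishes the edit, and the immunoblot tests what matters most for a background control, namely whether there is Ago2 protein left to capture. Residual toxicity would not overturn those two results.

I find nothing here that justifies a new cell line or another arm, and I am confident that the pilot suits its purpose, although I cannot predict whether the lines will respond equally. They should run it as planned and seed according to the measured yields, scaling both lines by the same factor if the reductions match.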